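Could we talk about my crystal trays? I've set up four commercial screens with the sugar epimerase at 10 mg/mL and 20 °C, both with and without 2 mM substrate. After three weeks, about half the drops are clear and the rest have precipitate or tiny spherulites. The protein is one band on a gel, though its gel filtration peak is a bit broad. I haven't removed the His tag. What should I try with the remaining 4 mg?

I'd spend most of it making a more uniform sample, then seed from the spherulites. Half clear drops suggests 10 mg/mL is about right, while the broad peak hints at mixed oligomers or conformations.

First, check the cofactor. Many sugar epimerases carry NAD+, and recombinant preparations can be only partly loaded. If yours is that type, add 1 mM NAD+ before repurifying and again before setting drops. Other families may need a metal instead. A quick thermal shift comparing cofactor, substrate and buffers will show what stabilizes it.

Keep 1 mg tagged. Cleave the rest if there is a protease site, pass it back over nickel, and run gel filtration in 20 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP, keeping only the peak center. Expect to recover about half, enough for several plates at 150 nL of protein per drop.

Meanwhile, check that the spherulites are protein by UV fluorescence or dye uptake. Crush them in 50 µL of reservoir and seed your two best screens, freezing the spare seed stock. Also run a grid around their conditions, varying pH by half a unit and lowering the precipitant. For a nucleotide sugar enzyme, try the free nucleotide, such as UDP, since substrate turns over into a mixture.

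If nothing improves, try 4 °C, then trim predicted disordered ends or switch to a homolog.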